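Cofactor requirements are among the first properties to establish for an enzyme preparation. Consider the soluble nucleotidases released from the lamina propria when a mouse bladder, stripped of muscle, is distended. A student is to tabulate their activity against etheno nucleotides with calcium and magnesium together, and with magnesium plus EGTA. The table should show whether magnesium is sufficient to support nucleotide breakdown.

The answer depends on the substrate. In this preparation, magnesium plus EGTA gives faster ATP breakdown but slower ADP breakdown than the two ions together. An ATP reaction alone can hide the slowdown, because its AMP output changes little. Incubate identically washed enzyme with 2 µM etheno-ATP or, separately, 2 µM etheno-ADP in each buffer at pH 7.4 and 37°C, and follow substrate loss for 60 minutes. Published findings conflict, so verify both directions in the material at hand. Give ATP and ADP their own rows in the table.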